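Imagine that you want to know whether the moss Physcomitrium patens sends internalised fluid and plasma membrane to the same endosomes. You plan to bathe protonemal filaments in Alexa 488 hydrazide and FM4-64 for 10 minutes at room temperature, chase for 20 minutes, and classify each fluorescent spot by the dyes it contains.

**1. Would a large class of Alexa-only spots demonstrate sorting?**

It would not. In internodal cells of the alga Chara, this schedule leaves more than four in ten Alexa-positive endosomes with no FM4-64 signal. Under another schedule the share is below one in ten, so the count depends heavily on how the cells are labelled.

**2. How should you label the moss first?**

Borrow the schedule that works in Chara. Combine 2 mM Alexa 488 hydrazide with 10 µM FM4-64, load for 45 minutes on ice, and chase at room temperature for about 40 minutes. Then divide the number of double-labelled spots by the number of all Alexa-positive spots. An equal improvement in moss has not been established, so measure that fraction yourself.

**3. What do you need before interpreting spots with just one dye?**

You need to distinguish temperature from loading time, since longer exposure might simply reveal faint FM4-64. Run warm loads of 10 and 45 minutes beside the chilled one, hold the wash, chase and microscope settings constant, and tally Alexa-only and FM4-64-only spots in every cell.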